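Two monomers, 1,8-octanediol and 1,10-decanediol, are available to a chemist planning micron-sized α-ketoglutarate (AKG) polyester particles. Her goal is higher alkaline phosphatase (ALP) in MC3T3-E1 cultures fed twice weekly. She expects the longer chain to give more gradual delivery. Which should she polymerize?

Start from what the cells receive. The chain alternates AKG and diol, so hydrolysis gives:

moles of diol ≈ moles of AKG.

An ALP reading therefore reflects exposure to AKG, diol, remaining particles and any residues together. An AKG release curve describes only the first, so it cannot predict even the direction of the response.

That direction can indeed flip, for reasons still unresolved: octanediol particles raise ALP, while decanediol particles can lower it. It follows that release should rank only particles already tolerated and active in her cells. She should polymerize octanediol.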